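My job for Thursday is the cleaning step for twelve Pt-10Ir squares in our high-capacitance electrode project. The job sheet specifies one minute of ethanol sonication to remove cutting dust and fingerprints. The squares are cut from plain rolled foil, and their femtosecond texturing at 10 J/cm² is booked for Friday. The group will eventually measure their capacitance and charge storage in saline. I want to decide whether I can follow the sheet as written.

That alloy and fluence make me pause. Once Pt-10Ir has been textured near 10 J/cm², a minute of ethanol sonication breaks away features up to about 10 µm long while leaving a surface that still looks well textured. It also leaves less capacitance than CO₂-snow cleaning. If these squares were coming off the laser, I would be arranging a snow jet.

But I clean on Thursday, and the lasing is on Friday. What goes into my beaker is blank foil, with no fragile texture or laser deposit to lose. The fluence describes something that has yet to happen to it. Sonication is the ordinary way to remove grease and dust from such metal, and it suits this job.

Here is my order of work:

1. I'll match the squares to the job sheet and label a clean container for each, so that they can be followed through the later measurements.
2. I'll handle them by the edges with gloves and clean tweezers, keeping them flat so that they will sit evenly at the laser's focus.
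3. I'll cover them with fresh ethanol in small, loosely covered beakers, without stacking them, and suspend the beakers in the water-filled bath with suitable ventilation.
4. I'll sonicate for the specified minute, treating all twelve alike.
5. I'll rinse with fresh ethanol so that dirty solvent doesn't dry on the faces, then let them dry away from dust.
6. I'll look for remaining smears or specks, close the containers, and record the time and solvent.

My record will say that this wash came before texturing, so that the next person knows exactly which stage it covers. These blanks call for no special imaging or comparison of cleaning methods. I'll sonicate all twelve as the sheet says.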